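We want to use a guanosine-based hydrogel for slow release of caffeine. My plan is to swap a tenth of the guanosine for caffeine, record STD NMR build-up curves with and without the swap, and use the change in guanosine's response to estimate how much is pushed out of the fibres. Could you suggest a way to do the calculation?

The usual calculation treats lost STD as lost binding, but it assumes competition for a fixed set of sites. In some small-molecule gels, gelator STD falls even when the additive joins the network. That is untested for your mixture, so measure release directly.

Make a caffeine-free gel with 90% of the original guanosine, matching the loaded gel's salts and age. Integrate dissolved guanosine in both against a coaxial standard, allowing a 10-second recycle delay. The loaded value minus the control value estimates net release.

Next, saturate only the network, fit each guanosine curve to STD(t) = STDmax[1 − exp(−kt)] and compare the products STDmax × k. If they lie within roughly 10%, assign the original decrease to dilution or noise. If caffeine lowers the product and raises dissolved guanosine, test for softening. If it lowers the product alone, net displacement is unlikely, so seek rigid caffeine by wet-gel carbon-13 cross-polarisation magic angle spinning and separate crystals by diffraction.

Report release from the integrals and stiffness from rheology.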